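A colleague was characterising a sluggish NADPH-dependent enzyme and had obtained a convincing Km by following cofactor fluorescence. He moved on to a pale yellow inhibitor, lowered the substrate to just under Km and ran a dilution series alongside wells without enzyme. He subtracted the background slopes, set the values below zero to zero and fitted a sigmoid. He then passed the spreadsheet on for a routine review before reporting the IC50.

Subtracting background slopes is standard practice, but it fails when the background rivals the reaction. Here, low substrate and inhibition reduce an already weak slope, and the compound probably dims the fluorescence too. His negative values mean that blanks faded faster than reactions, and setting them to zero disguises assay failure as complete inhibition. The Km experiment never faced these conditions. NADPH standards containing inhibitor would merely multiply each negative number by a positive factor.

He should repeat the series and measure what the enzyme makes, since product starts from essentially nothing. After confirming a single product and a linear time course, he should stop equally timed reactions with cold acetonitrile, add internal standard and remove protein. Chromatography with mass spectrometry, calibrated with authentic product, will give concentrations and show whether blanks are clean. He can then fit percent of solvent control to 100/[1 + ([I]/IC50)^h], where h is the slope factor.

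How widely this problem occurs is uncertain, so he should also read fluorescence in those wells before stopping them.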